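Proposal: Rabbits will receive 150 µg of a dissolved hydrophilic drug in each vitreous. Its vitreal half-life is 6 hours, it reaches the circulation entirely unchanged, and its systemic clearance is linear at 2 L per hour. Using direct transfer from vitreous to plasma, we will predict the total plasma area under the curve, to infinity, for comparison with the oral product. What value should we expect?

Review: This model treats leaving one compartment as entering the next, which misleads when material is detained between them. Intravitreal drugs can show a later, lower plasma peak, probably from slow transit. The evidence is mixed, so anyone predicting a peak should check with early and late sampling and fit a transit rate if needed.

Here, however, the only quantity wanted is total area. A delay changes when drug arrives without changing how much, and with linear clearance both models give dose divided by clearance. Keep the direct model. Sum the two eyes to get 300 µg, divide by 2 L per hour, and expect 150 µg·h/L.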